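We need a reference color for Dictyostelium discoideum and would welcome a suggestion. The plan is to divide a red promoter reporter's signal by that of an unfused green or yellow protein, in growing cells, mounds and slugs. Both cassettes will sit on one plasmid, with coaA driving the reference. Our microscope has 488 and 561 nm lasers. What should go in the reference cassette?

Copy number usually gets the attention, but sharing a plasmid lets it largely cancel. The weaker assumption is that your standard stays constant while the cells transform themselves. Steady transcription cannot guarantee that, because the rate at which a protein is removed can change with cell state. If your denominator falls during development, the ratio rises, and an unchanged promoter appears to be induced in slugs.

That makes the popular choice, mNeonGreen, risky. Standing alone, it has a free C-terminus, and in that form it can lose most of its fluorescence between growth and the slug stage, even under coaA. It is probably degraded, though some laboratories do not find the same loss.

Put Achilles in the cassette, exciting at 488 nm and collecting through a GFP filter. To see what happens in your hands, make a matching mNeonGreen version and examine the reference channel alone. Record background-subtracted intensities in growing cells and both ends of about ten slugs, at unchanged settings, and confirm that Achilles holds up before calculating any ratios.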